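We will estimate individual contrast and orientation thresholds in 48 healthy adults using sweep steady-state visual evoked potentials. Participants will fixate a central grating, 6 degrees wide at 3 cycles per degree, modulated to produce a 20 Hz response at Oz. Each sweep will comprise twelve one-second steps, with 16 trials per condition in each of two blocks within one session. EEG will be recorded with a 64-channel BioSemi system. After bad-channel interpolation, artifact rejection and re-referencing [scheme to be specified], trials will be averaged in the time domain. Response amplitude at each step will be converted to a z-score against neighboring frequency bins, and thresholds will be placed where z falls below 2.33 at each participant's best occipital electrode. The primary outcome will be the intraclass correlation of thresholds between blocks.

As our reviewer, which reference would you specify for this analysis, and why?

Your threshold is the point where the 20 Hz response becomes indistinguishable from neighboring frequencies, so the reference should be judged by signal relative to noise at the weakest steps. A central 6 degree grating should drive cortex near the occipital pole and give a fairly compact field around Oz. With one-second steps, the bins are 1 Hz apart, and the comparison bins will contain mostly beta activity and muscle noise.

Moving the reference away from Oz increases the recorded response only until the reference lies outside that field. Beyond that distance, it gains little signal and shares less background activity with Oz, so less noise cancels. Moving it too close subtracts the response itself. I therefore expect the z-score to be highest with a reference several centimeters away, even though the amplitude will be smaller there.

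This argues against the customary choices. Cz and frontal sites preserve amplitude but add sensorimotor beta or forehead muscle activity, and the mastoids add neck and jaw activity. The common average is defensible with 64 channels and dilutes any one noisy site, but it leaves much of the regional posterior background in place. Averaging 16 trials reduces that background about fourfold under any scheme, so it does not remove the advantage of local subtraction.

A local reference has its own risks. It would cancel a broad response, although your small central stimulus makes that less likely. It is also sensitive to noise in individual electrodes, which averaging several reference sites reduces. Its sensitivity to cap placement matters little here, because both blocks share one session. However, differences in cortical folding could create stable differences in detectability, so a high intraclass correlation will show repeatability without establishing agreement with perception.

I would specify a local, Laplacian-style reference, subtracting the mean of PO3, PO4, PO7 and PO8 from each candidate electrode, namely O1, Oz and O2. I am fairly confident that this will improve detection for contrast, and less sure for orientation, whose response may extend more laterally. Choose each participant's electrode once per condition, using only the strongest stimulus steps, and keep it for both blocks so that selection does not chase noise near threshold.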